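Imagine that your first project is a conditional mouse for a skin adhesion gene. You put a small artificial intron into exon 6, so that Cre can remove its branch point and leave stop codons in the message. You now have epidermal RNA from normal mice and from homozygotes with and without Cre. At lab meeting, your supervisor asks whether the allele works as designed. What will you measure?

Follow the donor site. Nothing obliges it to use the cassette's acceptor. It can choose exon 7, and the rest of exon 6 disappears, sometimes before Cre and, at a vulnerable locus, just about always afterwards. Primers far away may notice nothing.

So put your qPCR across the join between exon 6's second part and exon 7. Calculate 100 × 2^(−ΔΔCt) against normal mice, and suspect skipping if it falls below the faraway value. Labs see different outcomes, and we cannot say how often this happens, so look for yourselves. And when designing, make sure that losing that second part breaks the reading frame.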